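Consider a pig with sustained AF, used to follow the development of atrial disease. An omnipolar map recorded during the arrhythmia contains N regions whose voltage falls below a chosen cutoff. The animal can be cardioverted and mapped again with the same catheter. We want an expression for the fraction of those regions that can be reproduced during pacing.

Voltage depends on tissue, activation pattern and rate. Slow pacing changes both pattern and rate, so a region's disappearance cannot establish artefact. Fast pacing restores rate while keeping activation organised.

Therefore, map slowly and then rapidly from one site, with 1:1 capture and an unchanged cutoff. Count F fixed regions, low during slow pacing; R functional regions, low only during fast pacing; and U unconfirmed regions, low during neither. Since N = F + R + U, the reproduced fraction is (F + R)/N. Slow pacing alone underestimates it by R/N.

The human intervals, 600 and 250 ms, may not suit pigs, so check that fast-paced voltages match AF better.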